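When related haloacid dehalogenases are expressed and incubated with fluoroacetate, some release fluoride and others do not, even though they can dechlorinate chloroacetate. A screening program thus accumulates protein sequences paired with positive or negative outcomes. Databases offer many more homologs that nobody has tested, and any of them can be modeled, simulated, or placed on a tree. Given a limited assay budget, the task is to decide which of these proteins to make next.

Each outcome is produced by an entire protein. The active site performs the chemistry, but outside residues, notably the C-terminal tail, influence specificity. Reducing the protein to a simulated pocket width loses that information, and widths overlap between the classes. Clades also mix them. We therefore estimate P(defluorination | full sequence) from measured outcomes.

1. Learning requires both classes, so gather confirmed positives and negatives. If these are scarce, assay representatives of different clusters first.
2. Positions must be comparable, so build a structure-aware alignment that includes candidates and retains the termini. Drop invariant columns. Set x(j,a) = 1 when position j holds residue a, and 0 otherwise.
3. Positions may interact, so fit a 1,000-tree random forest. Cross-validate features per split, node size, and splitting rule, and repeat stratified 80/20 splits.
4. Near-duplicates exaggerate accuracy, so also withhold whole clusters, grouping mutants with parents. Compare with nearest-homolog prediction, and select for diversity if both fail.
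5. Rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. Favor diverse candidates above about 0.8 and deprioritize those at or below 0.5. Validation is slight, so test a few lower scorers too.
6. Obtain new labels by washing expressing cells twice in HEPES, since phosphate above 100 µM interferes. Incubate with 1 mM fluoroacetate for 24 hours at 37 °C, running chloroacetate alongside to expose inactive protein.
7. Combine 200 µL of supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl. Read within 15 minutes against matrix-matched standards. An A480/A540 ratio above 1.8 indicates over 100 µM fluoride, and below 1.2 is negative.
8. Verify hits with purified protein and ion chromatography, then retrain.

Because the labels come from this family acting on fluoroacetate, the predictions share that scope. Other pollutants need their own assays.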